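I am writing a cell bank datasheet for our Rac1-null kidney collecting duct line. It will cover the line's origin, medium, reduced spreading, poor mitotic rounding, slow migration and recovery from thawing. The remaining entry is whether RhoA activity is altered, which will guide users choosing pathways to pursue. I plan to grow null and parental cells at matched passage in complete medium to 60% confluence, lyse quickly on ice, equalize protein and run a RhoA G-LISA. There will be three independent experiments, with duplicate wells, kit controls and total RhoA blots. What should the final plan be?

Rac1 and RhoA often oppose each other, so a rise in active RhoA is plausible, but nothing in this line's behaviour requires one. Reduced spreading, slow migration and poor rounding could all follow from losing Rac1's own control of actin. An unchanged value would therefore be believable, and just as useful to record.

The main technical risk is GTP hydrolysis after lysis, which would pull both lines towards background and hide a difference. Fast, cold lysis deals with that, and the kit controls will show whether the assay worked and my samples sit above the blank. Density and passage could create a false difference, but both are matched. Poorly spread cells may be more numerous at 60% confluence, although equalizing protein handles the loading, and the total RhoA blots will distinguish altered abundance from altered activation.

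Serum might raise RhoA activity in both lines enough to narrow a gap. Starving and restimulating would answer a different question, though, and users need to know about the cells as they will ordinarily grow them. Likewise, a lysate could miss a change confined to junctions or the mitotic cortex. Could this assay read normal even if RhoA were behind one of the defects on the same datasheet? For poor rounding, it could. Only cells approaching or entering mitosis need be affected, and a twofold rise in a tenth of the population would lift the average by just 10%. Users seeing "no difference" might then abandon a relevant pathway. This is only a possibility, but testing it takes a few more dishes, enriched for the stage just before rounding begins.

My final plan is to compare null and parental cells in G2, using overnight RO-3306, alongside a double thymidine G1/S fraction and the asynchronous cultures. I will lyse at the end of each block so that unequal progress after washout cannot mimic a genotype effect, and check DNA content to confirm that both lines arrested similarly. The three experiments, kit controls and total RhoA blots stay. The entry will give a separate ratio and uncertainty for each condition, with the synchronization method stated.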